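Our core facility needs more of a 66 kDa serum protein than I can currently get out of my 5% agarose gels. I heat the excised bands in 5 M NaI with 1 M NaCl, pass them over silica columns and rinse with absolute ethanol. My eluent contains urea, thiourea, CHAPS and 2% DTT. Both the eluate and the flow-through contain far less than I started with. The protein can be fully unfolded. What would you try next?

Add fresh DTT to about 1% in the salt mixture before you heat the bands. Your protein most likely binds well and then fails to elute, perhaps because it oxidizes into crosslinked aggregates as the gel melts. The DTT in your eluent arrives too late to solve that by itself. Keep your present salt concentrations, which suit binding, and heat only until the agarose dissolves. How much this helps is not firmly established, so run matched bands with and without the early addition and compare equal shares of their eluates by SDS-PAGE.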